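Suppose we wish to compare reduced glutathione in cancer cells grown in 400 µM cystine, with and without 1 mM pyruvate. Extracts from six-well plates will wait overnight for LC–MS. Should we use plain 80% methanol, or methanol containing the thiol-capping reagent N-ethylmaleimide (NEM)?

A trapping reagent can collect more than the intended pool, and any such surplus inflates the result. Bacterial injection assays face a similar risk, since protein inside engulfed bacteria may be scored as injected. With pyruvate present, NEM strips cysteine from a reversible ring adduct and overstates free cysteine.

That error requires a bound reservoir of the analyte. Ours is glutathione, whose cysteine has its amino group in a peptide bond and cannot close that ring. NEM remains appropriate, and protects the thiol from oxidation during the wait.

Take the second option. Wash twice with ice-cold saline, then scrape into 500 µL of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. Centrifuge cold and compare capped glutathione, normalised to cell volume.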